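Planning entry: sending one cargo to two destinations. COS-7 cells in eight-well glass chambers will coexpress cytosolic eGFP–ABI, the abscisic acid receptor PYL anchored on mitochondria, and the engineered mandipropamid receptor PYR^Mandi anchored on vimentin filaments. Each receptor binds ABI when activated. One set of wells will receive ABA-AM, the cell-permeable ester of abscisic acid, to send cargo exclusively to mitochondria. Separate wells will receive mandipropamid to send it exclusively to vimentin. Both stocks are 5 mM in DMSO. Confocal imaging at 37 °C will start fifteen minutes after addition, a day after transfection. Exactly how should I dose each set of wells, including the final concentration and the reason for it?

The images will record where eGFP accumulates, while the aim is for each ligand to engage only one receptor. Both receptors draw on the same ABI pool, so exclusivity depends on ligand selectivity at the concentration inside the cell. A convenient thousandfold dilution gives 5 µM, but that number comes from the stock and has no biological justification.

Mandipropamid is the simpler case. It enters cells readily and activates its engineered receptor at nanomolar concentrations, whereas the natural PYL pocket accommodates it poorly. About 200 nM should give strong vimentin recruitment within fifteen minutes, with little reason to expect mitochondrial signal.

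ABA-AM differs because its concentration in the medium does not cap the concentration at the receptor. Esterases convert it to a charged acid that escapes slowly, allowing ABA to accumulate. PYR^Mandi derives from an ABA receptor, and although its mutations strongly disfavour ABA, any residual response could matter with micromolar loading and abundant ABI. That would put some cargo on vimentin. Such crossover is unproven here, but the same trapping should make 200 nM sufficient for PYL, so more offers little benefit.

Separate wells remove concerns about washout and competition between ligands, and 0.1% DMSO is well tolerated. Delivery still matters, since serum esterases can cleave ABA-AM before entry, and nanolitre stock additions cannot be pipetted reliably. An intermediate dilution and fresh serum-free medium address both.

Use 200 nM final for each ligand, which should recruit promptly while limiting the risk of ABA activating PYR^Mandi. Dilute each stock 1:25 in DMSO, then 1:500 in warm serum-free imaging medium immediately before use. Add 150 µL to rinsed wells holding 150 µL of that medium, and image after fifteen minutes. Recruitment is very likely; strict exclusivity is probable but less certain.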